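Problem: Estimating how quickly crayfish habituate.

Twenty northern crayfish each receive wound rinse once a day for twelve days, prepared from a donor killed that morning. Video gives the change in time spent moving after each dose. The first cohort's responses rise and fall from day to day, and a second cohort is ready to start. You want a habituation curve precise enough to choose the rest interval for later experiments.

Standardize the cue first. Daily donors confound cue strength with exposure number, which curve fitting cannot undo. Rinse stays active for about a month at −20°C, so supply the second cohort from three donors instead of twelve. Collect 100 mL from each, including both sexes, then filter, pool and immediately freeze daily portions. Thaw one each day, dilute it tenfold, and deliver 20 mL per 10 L within 3.5 hours. Reports on freezing are mixed, and fading cue would mimic habituation, so check it against water throughout using previously unexposed crayfish.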